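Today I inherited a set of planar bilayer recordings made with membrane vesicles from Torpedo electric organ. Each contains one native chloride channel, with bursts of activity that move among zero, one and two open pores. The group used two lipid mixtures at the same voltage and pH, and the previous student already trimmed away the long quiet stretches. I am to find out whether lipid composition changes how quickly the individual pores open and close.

This channel is CLC-0, so those quiet stretches were closures of the slow gate shared by both pores. Trimming by eye will have caught only the long ones. Even the inactivation-suppressed Y512A mutant has slow closures under 200 ms that blend into the fast closed times, so I cannot assume that these native bursts are clean.

Any leftovers will lower the open probability and opening rate while hardly touching the closing rate. A lipid that promoted inactivation could therefore seem to slow fast-gate opening. I will start again from the untrimmed files.

1. I will inspect a copy filtered near 5 Hz for slow closures, then idealize another, filtered near 100 Hz, into three levels.
2. I will plot the cumulative zero-current dwell distribution on semilogarithmic axes and fit its initial straight portion for τ₀. A tail above that line signals slow closures.
3. I will set a cutoff of 5τ₀ for each lipid mixture. That would be 50 ms if τ₀ were 10 ms, but these bilayers need their own values.
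4. I will remove each longer zero-current event completely, including its duration and both bordering transitions.
5. With Tᵢ as the retained time at level i, I will calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
6. With Nᵢⱼ counting steps from i to j, I will calculate the opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁), correcting for missed events if dwells approach the dead time.

I do not know how well the two kinds of closure separate in this preparation. I will therefore check occupancies against (1−Po)², 2Po(1−Po) and Po², τ₀ against 1/(2α), and α against N₁₂/T₁. I will also report the excluded time and whether any lipid effect survives cutoffs from 4τ₀ to 10τ₀. If the checks fail, I need a model with explicit inactivated states.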